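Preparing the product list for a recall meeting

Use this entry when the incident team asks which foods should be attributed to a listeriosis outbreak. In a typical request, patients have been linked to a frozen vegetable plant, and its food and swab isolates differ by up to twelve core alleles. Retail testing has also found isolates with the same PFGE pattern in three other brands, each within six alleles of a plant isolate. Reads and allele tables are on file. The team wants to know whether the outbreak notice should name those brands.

Data like these arise when one lineage spreads to several premises and accumulates a few mutations in each. Some descendants change more than others. An isolate from an unconnected factory can therefore be closer to outbreak isolates than they are among themselves, while only a few shared variants mark the true boundary. Naming brands by distance risks blaming the wrong supplier and overlooking a second contaminated site.

1. Include many plant isolates, known unrelated PFGE matches, and an outgroup, such as the same sequence type with another pattern. Broad sampling reveals which variants the source population shares.

2. Combine assembly-based and assembly-free allele calls, ignoring absent loci pairwise. Assembly-based calls alone are acceptable, but assembly-free core calls alone can misplace a close outsider.

3. Make a neighbor-joining tree rooted on the outgroup, because it allows uneven rates of change. UPGMA does not, and can draw an outsider into the cluster. Minimum spanning trees may leave the boundary ambiguous.

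4. Provisionally attribute a brand only when its isolate sits inside the clade of plant isolates and linked patients. This decision matters most to the notice. Record distances as supporting information.

5. Always confirm by whole-genome MLST or SNPs, because the core signal is small. For SNPs, use a closely related reference, closed if possible, remove clusters of three or more variants within 1,000 bases, and infer a maximum likelihood tree with bootstraps. Check the counts again with the outgroup removed.

6. Make sure the known unrelated isolates are excluded, since this procedure rests on limited evidence. Record the variants dividing each excluded isolate from all members. Resolve conflicts in the reads, as methods count indels, intergenic changes and tandem repeats differently.

7. Finalize the product list with supplier and exposure records, because a tree cannot show how food moved. Refer excluded brands for their own food safety action, since they still contain Listeria.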